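A patch of Pichia yeast can leave a fully dark spot on an antibody-stained membrane without any of the methanol that should turn its production on. Low-level expression probably accumulates until the amplified stain can get no darker.

Bacteria holding a repressed gene for a hyperactive DNA-moving enzyme can die out before anyone induces it, probably because traces of enzyme damage their DNA. In both settings, a small leak apparently meets something that magnifies it.

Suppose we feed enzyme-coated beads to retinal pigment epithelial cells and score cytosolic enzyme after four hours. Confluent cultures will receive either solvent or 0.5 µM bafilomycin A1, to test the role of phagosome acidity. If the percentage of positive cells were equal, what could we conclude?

The inhibited pump is our potentially leaky switch, and an escape step triggered by mild acidity would be the magnifier. Equal percentages could therefore conceal a real dependence. In dendritic cells, this dose can allow some acidification, and escape that is lost with ammonium chloride. Results elsewhere are mixed, so check before assuming either outcome in epithelium.

1. With these data alone, conclude at most that strong acidification is not required.
2. Follow matched pHrodo beads for all four hours, comparing with both the starting signal and solvent. Calibrate before quoting a pH.
3. Add cultures kept in the lowest ammonium chloride concentration that flattens the signal, and verify that the reporter tolerates it.
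4. If only the base blocks escape, report a possible need for mild acidity, since it also changes swelling and trafficking.
5. If escape survives both with neutralisation verified, report acidification as dispensable within the assay's sensitivity.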